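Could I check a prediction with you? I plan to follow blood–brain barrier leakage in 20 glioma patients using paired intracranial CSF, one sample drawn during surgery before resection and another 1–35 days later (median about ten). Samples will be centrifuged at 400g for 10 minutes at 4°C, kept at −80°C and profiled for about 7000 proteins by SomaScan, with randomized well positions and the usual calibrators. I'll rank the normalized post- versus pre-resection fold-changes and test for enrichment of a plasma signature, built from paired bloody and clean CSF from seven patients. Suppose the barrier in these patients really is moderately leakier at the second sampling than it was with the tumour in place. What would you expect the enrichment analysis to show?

SomaScan normalization was developed largely on plasma and serum, where total protein is fairly constant and an overall change in brightness can be treated as technical. CSF lacks that property. Much of its protein comes from plasma, so leakage raises the total, and median normalization can remove part of a real increase.

That matters for fold-change magnitudes, but much less for their order. Rescaling a sample by one factor shifts all its log fold-changes equally. Leakage also does not raise all 7000 signals together: proteins with steep plasma-to-CSF gradients rise, while locally produced proteins and signals near background change little. Plasma proteins should therefore still rank high, even if their increases shrink and unchanged brain proteins appear to fall.

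Blood contamination is harder to dismiss. CSF contains roughly one two-hundredth of the albumin concentration of plasma, so about 1% blood could double it, and less would suffice for larger proteins. Centrifugation removes cells but leaves plasma. Reversing the prediction would require the first samples to be consistently bloodier, which is possible but less likely with clean collection before resection. Residual surgical blood in early second samples would instead reinforce the enrichment, and a signature derived from bloody CSF cannot distinguish that from leakage.

The likeliest result is positive enrichment of the plasma signature after resection. Its strength would not measure permeability, and attributing it to the barrier would require support from red-cell counts, haemoglobin or xanthochromia, and persistence in late, clear samples. A CSF-to-serum albumin quotient in those samples would better estimate the size of the leak.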